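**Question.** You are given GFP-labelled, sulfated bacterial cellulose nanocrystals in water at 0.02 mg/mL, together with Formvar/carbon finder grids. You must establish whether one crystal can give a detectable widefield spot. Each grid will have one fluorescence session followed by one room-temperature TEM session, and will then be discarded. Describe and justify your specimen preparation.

**Model answer.** Electron damage to GFP is irrelevant here, since no fluorescence is needed after TEM. The difficulty is that one arrangement of particles must survive the change from wet to dry. Unless they are restrained, particles are displaced and packed together by the vanishing liquid.

A lone crystal seen glowing in water could thus be missing, or part of an aggregate, in TEM. One might wrongly decide that only aggregates are detectable. Drying beforehand invites the same mistake, because it greatly reduces GFP emission.

I would therefore immobilise the crystals in 1% gelatin, which is known to keep them isolated, bright and in place without masking them in TEM. I would dilute the stock tenfold, add an equal mass of 2% gelatin, heat at 45 °C for 15 minutes, and cool to room temperature. After settling 5 µL on a grid for 2 minutes, I would blot, image promptly, and dry it with no wash or stain. I would claim detection where a spot corresponds to exactly one crystal and the neighbouring pattern agrees in both images.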